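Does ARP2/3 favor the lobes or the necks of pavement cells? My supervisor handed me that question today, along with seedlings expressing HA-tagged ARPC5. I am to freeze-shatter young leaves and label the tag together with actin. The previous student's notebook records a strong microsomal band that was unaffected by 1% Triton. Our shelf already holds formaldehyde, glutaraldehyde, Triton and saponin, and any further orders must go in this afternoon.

I need to order the crosslinker MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester). Whatever microsomes do, aldehydes alone may let the complex rinse away, and choosing saponin would be an untested gamble. Using PIPES/EGTA/magnesium buffer with 0.05% Triton at room temperature, I will give leaves 20 minutes in freshly diluted 400 µM MBS. I will then fix them for an hour in 200 µM MBS plus 2% formaldehyde and 0.5% glutaraldehyde. Thus anchored, the complex should tolerate 0.1% Triton after shattering. The evidence is slim, so a parallel batch will skip MBS.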